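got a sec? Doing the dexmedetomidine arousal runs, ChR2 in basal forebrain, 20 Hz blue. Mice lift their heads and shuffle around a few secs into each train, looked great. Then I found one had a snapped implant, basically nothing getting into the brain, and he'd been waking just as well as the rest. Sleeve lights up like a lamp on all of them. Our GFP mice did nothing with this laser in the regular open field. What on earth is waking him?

My bet is that he's seeing the glowing sleeve. Dexmedetomidine sedation is easily broken by sensory stimulation, and bright 20 Hz flicker beside the eyes could do it, even through closed lids. The others may be waking for the same reason. Your GFP open field doesn't rule that out, because light that makes no difference to an alert mouse may still rouse a sedated one.

If it isn't the flicker, the next candidate is a cue accompanying each train, such as shutter clicks or someone reaching for the switch. After that comes spontaneous stirring as sedation lightens. Residual light reaching ChR2 is unlikely if the break is as complete as it sounds.

I'd run him and a few intact mice at your usual dose, shuffling these trial types and waiting for a couple of minutes of stillness before each:

- Leave the sleeve exposed to reproduce the effect.
- Cover the junction with black heat-shrink and black out the cement. If he stays down while the intact mice still wake, you may have a real effect underneath the artefact.
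- Disconnect the cord and fix its tip beside the head, at similar brightness to the leak. Waking shows that light delivery through the implant isn't needed.
- Fire the laser into a lightproof cap. Waking here points to sound, so move or enclose the laser and shutter.
- Mark sham trials with nothing switched on to get the spontaneous rate.

For the real experiment, check the shielding in a dark room and run GFP mice under identical sedation and light, which also controls for tissue heating. Match time since injection, keep them on a warming pad because dexmedetomidine causes hypothermia, and score blind, with EEG and EMG if you have them. If shielded GFP mice still wake, lower the power and add a steady blue masking light from before injection, since light can also reach the retina through tissue.

Hold off attributing the existing runs to basal forebrain. That claim needs a reliably larger rise from baseline in ChR2 mice than in the sedated GFP mice, so compare the groups directly, with a confidence interval on the difference. If both wake and the interval is wide and spans zero, the question stays open. And keep that mouse. He's a very useful control.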